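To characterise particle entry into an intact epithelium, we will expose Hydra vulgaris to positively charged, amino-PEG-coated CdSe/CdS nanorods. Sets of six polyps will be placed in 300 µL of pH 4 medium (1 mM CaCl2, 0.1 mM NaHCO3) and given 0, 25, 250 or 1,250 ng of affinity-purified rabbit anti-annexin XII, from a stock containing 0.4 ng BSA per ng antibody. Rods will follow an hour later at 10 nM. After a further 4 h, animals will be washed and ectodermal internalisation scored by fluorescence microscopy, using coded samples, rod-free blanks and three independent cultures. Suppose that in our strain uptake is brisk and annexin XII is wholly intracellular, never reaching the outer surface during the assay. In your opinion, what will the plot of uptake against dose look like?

The detail to notice is that the BSA rises in step with the antibody, so nonspecific coating by either protein could resemble dose-dependent inhibition. The amounts are small, however. The top dose gives about 4 µg/mL IgG and 1.7 µg/mL BSA, or roughly 28 and 25 nM. That is only about five protein molecules per rod, too few to cover it even if all of them bound. Most should not bind, because PEG resists adsorption and both proteins are net positive at pH 4, like the rods. Masking the animals' continually renewed surface is also unlikely at these levels, which are roughly a thousandfold below those of ordinary blocking solutions.

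Specific inhibition has no route either. Intact IgG cannot cross the plasma membrane, and any that is endocytosed remains separated from cytosolic annexin XII.

The plot should therefore be essentially flat, with brisk uptake at 25, 250 and 1,250 ng matching the no-antibody control within culture-to-culture scatter. This would leave open whether annexin XII contributes to uptake from inside the cell.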